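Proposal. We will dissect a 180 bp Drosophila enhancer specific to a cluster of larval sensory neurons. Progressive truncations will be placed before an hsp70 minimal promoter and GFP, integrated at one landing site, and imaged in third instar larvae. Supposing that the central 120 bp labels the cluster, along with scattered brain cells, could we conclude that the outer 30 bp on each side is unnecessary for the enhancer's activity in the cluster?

Review. This inference moves from what a piece can do alone to what the whole requires. When positive and negative inputs are tightly packed, cutting out a piece can change how it is controlled. The same cells may then light up for a different reason.

Your brain cells would hint at such a change. The cluster might simply fall within a broad pattern peculiar to the short fragment, and you could be dismissing 60 bp on which the full element depends.

You could conclude only that the 120 bp is sufficient in that reporter. In C. elegans, a core can remain active when its flanks are cut off, yet give no expression when they are replaced at constant length. The mechanism is unknown and the evidence narrow, so in flies this is a suspicion to check.

Please add length-preserving substitutions of each 30 bp end and of both, with matching deletions, all at the same landing site. Score cluster and brain separately against the 180 bp element. If the two approaches disagree, repeat with a different replacement sequence and confirm the result in independent transformants. If the flanks really are dispensable for cluster expression, that expression should survive their replacement as well as their removal.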